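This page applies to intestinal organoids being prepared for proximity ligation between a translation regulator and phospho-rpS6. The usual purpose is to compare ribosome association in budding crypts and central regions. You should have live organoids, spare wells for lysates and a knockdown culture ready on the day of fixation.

1. Give cycloheximide at 100 µg/ml for 15 minutes at 37 °C, then fix immediately. Emetine or an hour at 200 µg/ml can cost signal, because stalled ribosomes need not keep their partners.
2. Include vehicle wells to define the undisturbed level.
3. Blot phosphorylated and total eIF2α, since increased phosphorylation warns of initiation arrest.
4. Require baseline phosphorylation and a dot ratio, (treated − knockdown)/(vehicle − knockdown), near one. The recipe rests on one HeLa protein and may not transfer.
5. If either check fails, shorten, dilute or drop the treatment, as fixation alone may suffice.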